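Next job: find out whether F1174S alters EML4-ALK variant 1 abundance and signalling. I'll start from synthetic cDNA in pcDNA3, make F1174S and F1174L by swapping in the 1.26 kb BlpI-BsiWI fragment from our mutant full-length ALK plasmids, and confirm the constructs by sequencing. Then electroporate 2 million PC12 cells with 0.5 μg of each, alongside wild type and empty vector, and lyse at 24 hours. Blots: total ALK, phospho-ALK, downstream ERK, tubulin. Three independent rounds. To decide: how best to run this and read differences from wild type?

One thing to consider is whether the cloning could introduce a second change that alters protein level. The fragment swap makes sense because variant 1 retains the ALK kinase domain, and restriction cloning rarely creates mutations. A passenger from a donor plasmid is possible, but sequencing across the whole insert and both junctions would reveal it. What remains is a new backbone mutation large enough to change expression, which is very unlikely. Once the constructs are verified, I would not treat this as a serious alternative explanation.

Unequal delivery matters more in practice, because tubulin reports loading but not transfection. Differences in DNA quality or electroporation could produce modest shifts, though they are unlikely to give a large, consistent difference across rounds with fresh, matched preparations. A little co-transfected GFP plasmid would check this. Untransfected cells will also dilute the ERK response, so use the same low-serum period before lysis for every sample to keep the background down.

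I would run it as planned, with all four conditions on the same blot, phosphatase inhibitors in the lysis buffer and exposures in the linear range. Use an antibody against the intracellular part of ALK, expecting a band near 120 kDa, and probe both phospho-ERK and total ERK. Read ALK over tubulin as abundance, phospho-ALK over total ALK as phosphorylation per unit of protein, and phospho-ERK over total ERK, relative to empty vector, as downstream output. The wild-type fusion is already constitutively active, so the mutants need not exceed it. If total and phospho-ALK fall together, the effect is mainly on abundance, whereas a changed ratio suggests altered activity. A reproducible difference can be attributed to F1174S, with F1174L showing whether it is specific to serine. Claiming altered stability would need a subsequent cycloheximide chase.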